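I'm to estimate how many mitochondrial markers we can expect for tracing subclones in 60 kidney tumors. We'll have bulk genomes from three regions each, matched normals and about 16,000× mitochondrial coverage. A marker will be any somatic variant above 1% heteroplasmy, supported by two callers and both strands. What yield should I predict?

Every small departure from normal becomes a marker here, and nearly all the positions examined will be unmutated. When ordinary cases are that plentiful, their occasional errors can outnumber the real exceptions. I remember crystallographers screening for bound molecules and getting mostly false hits, because loose protein loops varied between crystals.

My equivalent would be a systematic sequencing error that creeps over 1% in one region and stays under it elsewhere. It would look like a private subclone. Depth won't remove it, and both callers could share it. So I may get several markers per tumor, and trees with invented branches.

Calls at 1–5% can include T>G-rich artifacts despite all our filters. I'll therefore budget on calls above 5%, roughly one or two per tumor, depending on tissue. I'll plot their spectrum, expecting mostly heavy-strand C>T and light-strand T>C outside the control region, and compare the 1–2%, 2–3% and 3–5% bins. I'll lower the cutoff only if every added bin matches. Any faint markers we really need will go for independent, error-corrected libraries.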